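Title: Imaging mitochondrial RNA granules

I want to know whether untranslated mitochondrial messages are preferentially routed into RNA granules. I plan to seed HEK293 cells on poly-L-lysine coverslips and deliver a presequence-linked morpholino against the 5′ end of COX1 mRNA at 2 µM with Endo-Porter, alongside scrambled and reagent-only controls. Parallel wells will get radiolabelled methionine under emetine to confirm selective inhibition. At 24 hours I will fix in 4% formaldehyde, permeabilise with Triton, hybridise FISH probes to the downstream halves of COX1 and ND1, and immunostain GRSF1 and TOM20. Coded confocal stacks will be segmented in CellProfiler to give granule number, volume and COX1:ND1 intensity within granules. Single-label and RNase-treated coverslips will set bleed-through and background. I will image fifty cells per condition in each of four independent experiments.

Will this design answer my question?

Preferential routing means that a larger share of a message ends up in granules when it is not translated, so I need to trace whether these measurements reveal that share. Delivery is the first hurdle. Endo-Porter releases cargo into the cytosol, and the presequence must then carry it across both mitochondrial membranes. That is uncertain, but labelling under emetine directly tests for selective loss of COX1 synthesis, so failure would be visible.

Could the morpholino hide its target from FISH? The probes bind the downstream half, making direct competition unlikely. Bleed-through and background have suitable controls. Granules are smaller than confocal resolution, however, so each segmented spot will also include signal from the surrounding matrix.

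That brings me to the readout, which is COX1:ND1 intensity only within granules. Blocking translation for 24 hours could stabilise or destabilise COX1 mRNA, and removing ribosomes could improve probe access. If COX1 signal doubled throughout the mitochondrion, the granule ratio would double with no redistribution at all. Conversely, degradation could conceal real recruitment. ND1 cannot correct for a change specific to COX1, and neither granule number nor methionine labelling supplies the missing denominator. Fortunately, the TOM20 channel provides a way to obtain it from the same images.

Even true enrichment has another explanation. Granules are sites where new transcripts are processed, and a morpholino bound at the 5′ end could hold COX1 there by obstructing its maturation. A scrambled sequence would not reproduce that, and fixed images cannot distinguish increased entry from delayed exit.

I am fairly confident that the design as written risks mistaking altered abundance for routing, so I would make two changes. I would divide the granule COX1:ND1 ratio by the same ratio in the TOM20-positive area outside granules in each cell. I would also limit any positive conclusion to preferential accumulation of morpholino-blocked COX1 RNA, leaving active routing of untranslated messages unproven.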